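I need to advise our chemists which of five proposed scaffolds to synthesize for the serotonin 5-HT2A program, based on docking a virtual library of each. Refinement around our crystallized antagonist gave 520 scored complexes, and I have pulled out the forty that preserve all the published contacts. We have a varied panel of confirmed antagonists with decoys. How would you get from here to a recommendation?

Settle the receptor first, since its chemotype preferences will shape your scaffold ranking. Preserved contacts don't ensure a good screening pocket, and reversed or incomplete poses sometimes leave the best one.

From all 520, take about 25 on docking and protein quality together. Sort them into interaction-fingerprint clusters and run your panel against each cluster's leader, lone members included, plus the crystal. Favor pockets with good early recovery across families. Validation of this strategy is sparse, so recheck with antagonists excluded from selection. Only then dock the five libraries and compare scaffolds.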